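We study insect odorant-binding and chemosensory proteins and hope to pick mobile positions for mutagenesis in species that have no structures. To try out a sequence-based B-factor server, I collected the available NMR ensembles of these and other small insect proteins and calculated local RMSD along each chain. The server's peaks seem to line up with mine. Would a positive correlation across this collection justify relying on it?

It would not, because those peaks may simply mark loops, which any secondary structure predictor can locate. Turn PSIPRED calls into numbers, giving helix 1, strand 2 and coil 3. Compute tie-corrected Spearman correlations with RMSD for those numbers and for the server, protein by protein. The server shows added value only if it wins a Wilcoxon signed-rank test on the paired scores. For perspective, score CABSflex runs started from one model of each protein. Expect only about 0.7 even there, although your families may differ.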